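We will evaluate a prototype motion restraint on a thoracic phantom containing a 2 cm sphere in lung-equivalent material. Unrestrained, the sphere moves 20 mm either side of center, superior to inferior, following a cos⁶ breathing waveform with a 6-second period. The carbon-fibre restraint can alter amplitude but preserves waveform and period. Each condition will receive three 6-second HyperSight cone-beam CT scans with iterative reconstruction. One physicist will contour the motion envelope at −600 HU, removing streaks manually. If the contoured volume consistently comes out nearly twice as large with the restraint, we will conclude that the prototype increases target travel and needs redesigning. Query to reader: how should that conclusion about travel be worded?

A 2 cm sphere occupies 4.2 mL. With 40 mm of total travel, it sweeps an additional 12.6 mL, giving a true envelope of 16.8 mL. Doubling that envelope would require about 93 mm of travel, which would be extraordinary for a restraint. The contour may therefore be measuring something other than the full excursion.

Each scan spans one breathing period, so the image approximates a time average, modified by the projection angles. A cos⁶ waveform spends nearly 60% of the cycle within 10 mm of its resting extreme and crosses the remaining distance quickly. Assuming a sphere near 0 HU and lung near −800 HU, a voxel must be occupied for about a quarter of the scan to reach −600 HU. Along the outer part of the path, occupancy is only about 20 to 30% on the axis and falls towards the edges. Much of the unrestrained envelope could consequently disappear, leaving a contour little larger than the sphere.

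Reducing travel concentrates that faint signal. At 20 mm of total travel, the true envelope is 10.5 mL and much more of it clears the threshold. A contour could thus grow from around 5 mL towards 8 or 9 mL while motion halves. Increasing travel would dilute the tail further, so a larger contour is not even reliable evidence of direction.

Starting phase and manual streak removal could add scatter, but agreement across three scans would not exclude a shared threshold bias. Carbon fibre attenuates weakly and is unlikely to double the volume itself. Iterative reconstruction alone cannot recover the full path.

The conclusion should read: “Contoured volume was nearly twice as large with the restraint. This does not establish increased travel and may reflect reduced motion making more of the envelope visible.” Volume is very likely unreliable here, although reduced travel remains unproven. Sphere excursion should be measured directly in both conditions before any redesign.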